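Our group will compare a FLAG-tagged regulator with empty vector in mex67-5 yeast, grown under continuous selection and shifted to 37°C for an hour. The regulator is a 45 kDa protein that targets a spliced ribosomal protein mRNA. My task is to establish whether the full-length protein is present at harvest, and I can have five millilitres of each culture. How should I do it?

Plasmid loss is the common fear, but continuous selection keeps that in hand. More interesting is that your control also undergoes export arrest, and a treated baseline can hide an effect by producing it first. The nuclear exosome can degrade retained mRNA, leaving little for a regulator to repress. Evidence is mixed, so anyone measuring repression should check for this.

That masking, though, needs the mRNA level to be the readout. Your target transcript could vanish entirely without changing whether a tagged protein can be identified, so you need no exosome mutant.

Run an ordinary anti-FLAG immunoblot. Harvest equal cell numbers, extract promptly under denaturing conditions, and include size markers and a total-protein stain. A band near the expected tagged size, absent from empty vector, answers your question.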